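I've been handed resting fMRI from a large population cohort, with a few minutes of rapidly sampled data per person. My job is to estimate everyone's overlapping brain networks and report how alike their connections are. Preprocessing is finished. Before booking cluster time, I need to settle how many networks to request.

My instinct says 25, but that probably squeezes different signals into single time courses and invents edges. Stochastic PROFUMO at 100–150 keeps the big networks and adds their overlapping parts, so I expect sparser connections and much closer agreement, short scans notwithstanding. I'll run 25, 100 and 150, then count usable modes. Classic PROFUMO can collapse to about 40, and I can't assume the newer version cures that. Next I'll correlate people's atanh-transformed, regularised partial correlations, repeating without the group prior in case shrinkage explains the agreement.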